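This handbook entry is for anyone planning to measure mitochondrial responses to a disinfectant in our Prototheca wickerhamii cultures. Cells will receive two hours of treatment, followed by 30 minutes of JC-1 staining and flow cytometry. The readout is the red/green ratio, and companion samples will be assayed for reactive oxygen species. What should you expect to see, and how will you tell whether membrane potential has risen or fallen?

Do not count on the textbook response. In strain CCUG 50031, stained for 30 minutes with the MitoProbe kit, the uncoupler CCCP can markedly raise the ratio, although it should dissipate the potential. The cause is unknown, and other strains or protocols may behave differently.

1. Put vehicle and CCCP tubes in every run. This is the step that matters most, because without it a higher ratio could lead you to report the mechanism backwards.

2. Before the main experiment, stain cells after vehicle or 5, 20 and 50 µM CCCP. Several doses keep you from judging the assay on one inadequate concentration.

3. Include dye-free samples, with and without disinfectant, and inspect red and green separately. This exposes background fluorescence and shows which channel is moving the ratio.

4. If CCCP does not lower the ratio, use the same reagents on cells known to respond normally. A failure there as well points to the reagents or cytometer.

5. If only the alga fails, try adjusting dye loading or using another potential-sensitive probe. Neither is a proven remedy in Prototheca, so require each to pass its own uncoupler control.

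6. Check that treated cells are intact, since the usual reading depends on it. Treat the membrane integrity and reactive oxygen results as evidence about injury. They cannot validate JC-1 or tell you which way the potential moved.

7. Never read the scale backwards to accommodate a reversed control. The dye may not be reporting potential at all.

8. Let the control determine your wording. If CCCP clearly lowers the ratio in the same cells and run, and treated cells are intact and free of disinfectant fluorescence, interpret the ratio conventionally. If CCCP raises it, leaves it flat or was left out, say so beside the fluorescence change. Avoid even "consistent with hyperpolarization," and claim at most a possible mitochondrial perturbation of unknown direction.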